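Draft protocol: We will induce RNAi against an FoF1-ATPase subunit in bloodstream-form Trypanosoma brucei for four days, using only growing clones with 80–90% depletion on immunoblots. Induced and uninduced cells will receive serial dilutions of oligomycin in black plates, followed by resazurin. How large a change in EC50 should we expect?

Comments: Failed knockdown is the usual worry, but your immunoblots exclude it.

What concerns me is measuring a distant consequence of the activity. If a remnant can sustain that consequence, severe damage looks slight, as when crippled bacterial sensor kinases still control a reporter fully. Here leftover ATPase sustains viability, and oligomycin happens to expose the shortage poorly. Expect about twofold at best, which could pass for an unimportant subunit.

Blocking the ADP/ATP carrier with carboxyatractyloside can give tenfold or more, probably because scarce enzyme cannot cope with scarce substrate. Evidence is limited, so proceed as follows.

1. Pilot both drugs on knockdown and parental cells, with and without inducer.
2. Check carboxyatractyloside's solubility at millimolar concentrations.
3. Run ten threefold-spaced doses, with induced and uninduced cells sharing a plate.
4. Divide uninduced by induced EC50, and compare with parental variation.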